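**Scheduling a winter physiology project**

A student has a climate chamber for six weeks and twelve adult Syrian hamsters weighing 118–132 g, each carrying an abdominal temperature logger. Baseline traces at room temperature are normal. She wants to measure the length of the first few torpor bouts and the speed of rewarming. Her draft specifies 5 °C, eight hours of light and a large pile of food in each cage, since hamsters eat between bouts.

A hasty reading of her traces would suggest that these hamsters cannot hibernate, when most would simply not have started. With abundant food, onset takes about three months. Scarcity cuts the wait to about one.

She should obtain explicit approval for restriction in the cold, including weight-loss and bout-length limits, because an animal that cannot rewarm may die. On days 0–20 she houses the hamsters singly in her planned conditions, feeding normally and keeping them at 115–135 g. Heavier animals, especially above 140 g, often hibernate poorly. She then clears the hoards, spares the nests, and gives 10 g on day 21, 5 g on day 22 and 3 g daily afterwards, with water always available. Torpor should begin near day 31.

Trimming the first three weeks is a false economy, probably because the brown fat used for rewarming needs time to develop.

She logs temperature at least every 90 minutes, scores entry separately from repeated spontaneous arousal, and observes torpid animals' breathing for five minutes daily. Undetectable breathing requires immediate veterinary help. The schedule rests on one laboratory's experience and leaves the food type unclear, so she should pilot one food first.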